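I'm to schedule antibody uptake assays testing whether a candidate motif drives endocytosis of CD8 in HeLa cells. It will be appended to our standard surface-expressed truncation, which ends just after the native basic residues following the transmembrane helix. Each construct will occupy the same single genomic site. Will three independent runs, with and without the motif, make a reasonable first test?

Unequal copy number is the obvious worry, but the shared integration site disposes of it.

What makes me pause is the shortened protein, since removing one function can disable another and confuse the readout. Irradiating iNOS-deficient mice to replace their marrow can also spoil lymphocyte recruitment, which then resembles poor proliferation.

With tails, the trouble comes from cutting flush with the helix. Losing the basic residues that probably anchor it can strand the protein in the endoplasmic reticulum, making a good motif look inactive until they are restored. Our cut leaves those residues in place, and the truncation reaches the surface.

There is nothing to add back. I'll book three runs on separate days, assay both lines side by side, and compare the fraction of bound antibody internalised.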